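Two neighbouring phosphates on the protein 4EBP1 can be reduced to one, and the same antibody still binds. So when a drug depletes the double form and builds up the single form, the blot may barely change. Weighing the forms separately by mass spectrometry exposes the response.

I also read about a catalogue of unstable yeast transcripts whose averaged profile has a mild dip in nucleosomes, the DNA-packing particles, at transcript ends. Confirmed members lack it. It comes from a minority, possibly stable transcripts filed wrongly. Both summaries misreport what is happening in one portion of a mixture.

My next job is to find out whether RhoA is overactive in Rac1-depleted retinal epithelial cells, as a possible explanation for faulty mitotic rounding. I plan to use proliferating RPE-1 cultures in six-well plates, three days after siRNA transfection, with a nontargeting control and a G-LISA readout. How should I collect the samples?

My mixture is the cell cycle, with phases in place of phosphorylated forms or catalogue entries. Any excess just before division would be spread over all the other cells, and I could dismiss it as trivial. Unlike the catalogue, a lysate can't be sorted afterwards.

Rac1-null kidney cells show raised RhoA activity in G2 but not in asynchronous culture. I can only suspect the same timing here, so I'll collect G2, G1/S and asynchronous samples for each siRNA. I'll pilot 9 µM RO-3306 for 16–20 hours and a double 2 mM thymidine block, checking DNA content and survival. All wells will finish together on day three, and I'll compare knockdown with control within each condition.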